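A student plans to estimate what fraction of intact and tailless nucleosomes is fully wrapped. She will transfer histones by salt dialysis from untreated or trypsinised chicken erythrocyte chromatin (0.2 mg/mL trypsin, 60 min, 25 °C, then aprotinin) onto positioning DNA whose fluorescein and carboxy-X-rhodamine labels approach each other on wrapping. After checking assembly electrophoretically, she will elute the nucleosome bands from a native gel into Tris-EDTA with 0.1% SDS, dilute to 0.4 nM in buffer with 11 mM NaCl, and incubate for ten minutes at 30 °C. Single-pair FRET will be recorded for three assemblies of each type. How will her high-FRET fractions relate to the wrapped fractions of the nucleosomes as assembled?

FRET reports only the distance between the two dyes, so a high signal requires histones still to be holding the DNA in its wrapped path at the time of measurement. Free DNA and substantially unwrapped nucleosomes both give low FRET.

Gel purification could favour certain conformations or disturb the less stable tailless particles. However, wrapping fluctuates much faster than a gel runs, so cutting out the whole band should select little between wrapped and unwrapped states. With a gentle elution, any bias would probably be modest.

The elution buffer matters far more. At 0.1%, roughly 3.5 mM, SDS binds and denatures the basic histones and strips them from DNA, with or without their tails. The electrophoretic check comes before this step and would still look satisfactory. Dilution lowers the detergent concentration, but octamers will not refold and reload onto 0.4 nM DNA in ten minutes at 11 mM NaCl. Reassembly needs a salt gradient or chaperones. The released DNA retains both labels, so it will give good single-molecule signals that could be mistaken for open nucleosomes.

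Her high-FRET fractions will therefore lie near the free-DNA background for both types, in all three assemblies, greatly underestimating the original wrapped fractions and erasing any effect of the tails. She should elute without SDS, or omit purification if assembly is nearly complete, then rerun the final material on a native gel and measure naked labelled DNA alongside it.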